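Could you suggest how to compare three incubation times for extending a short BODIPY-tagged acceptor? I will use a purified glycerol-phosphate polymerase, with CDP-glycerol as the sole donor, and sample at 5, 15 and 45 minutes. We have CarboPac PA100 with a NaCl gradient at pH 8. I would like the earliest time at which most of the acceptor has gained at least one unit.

Inject each time point alongside unreacted acceptor on your usual gradient, and read later peaks as longer chains. Extension hides on this column when short acceptors gain galactose/glycerol-phosphate repeats, because the earlier shift from galactose roughly cancels the later shift from glycerol-phosphate. With CDP-glycerol as your sole donor, no galactose goes in. You are making a glycerol-phosphate homopolymer, which elutes later as it grows.

Divide the summed area of the later tagged peaks by the total tagged area, and choose the first time point at which that fraction exceeds one half.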